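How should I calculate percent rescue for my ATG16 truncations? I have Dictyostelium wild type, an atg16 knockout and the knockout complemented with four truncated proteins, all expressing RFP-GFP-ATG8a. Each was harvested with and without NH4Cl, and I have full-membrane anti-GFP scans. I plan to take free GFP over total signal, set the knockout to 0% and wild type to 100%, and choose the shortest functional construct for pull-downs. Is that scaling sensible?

**Best answer:** The scaling works, but check which band goes into it. In NH4Cl-treated Dictyostelium, this reporter can lose ATG8a while RFP and GFP stay joined. The autophagy-dependent product then runs near 54 kDa, and free GFP may be undetectable. Scoring 27 kDa would put both reference strains near zero, so you would rank your truncations on noise.

Confirm that the 54 kDa band also binds anti-RFP, lacks ATG8a if you have that antibody, and weakens in the knockout. Subtract background from this band and the full-length band near 70 kDa on your anti-GFP scans. For the treated lanes, calculate:

F = signal at 54 kDa / (signal at 54 kDa + signal at 70 kDa)

Percent rescue = 100 × (F of truncation − F of knockout) / (F of wild type − F of knockout)

Add free GFP to the top and bottom of F only if it appears and depends on autophagy. The pattern is known from just one construct and treatment, so make sure your reference strains separate reproducibly before choosing a truncation. The percentages describe relative cleavage and cannot give absolute degradation rates.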